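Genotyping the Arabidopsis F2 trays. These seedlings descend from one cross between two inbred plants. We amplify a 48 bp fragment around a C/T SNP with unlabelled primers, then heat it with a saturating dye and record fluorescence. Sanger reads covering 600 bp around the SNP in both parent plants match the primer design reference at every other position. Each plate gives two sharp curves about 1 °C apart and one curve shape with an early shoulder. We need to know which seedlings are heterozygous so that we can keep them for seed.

1. Check the parental reads on file. When one chromosome mismatches a primer, even at the 5' end, it can amplify late and make a heterozygote resemble the other allele's homozygote. Here both parents match both primers throughout, and every seedling inherits its chromosomes from them. That cause is absent, so score the plates in the ordinary way without further sequencing.
2. Include both parents, an F1 and a water blank on each plate. The DNA controls identify the three genotypes, and the blank reveals contamination.
3. Normalise the fluorescence and view the derivative curves too. Normalising removes differences in brightness, while the derivative makes the shoulder easier to see.
4. Assign each sharp curve to the parent it matches. These seedlings are homozygous, so their product melts in one transition.
5. Call curves that match the F1 heterozygous, and keep those plants. Their shoulder comes from strands of opposite alleles pairing imperfectly and melting early.
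6. Repeat weak or irregular wells before discarding a plant, because poor extracts and loading errors can still spoil a reaction.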